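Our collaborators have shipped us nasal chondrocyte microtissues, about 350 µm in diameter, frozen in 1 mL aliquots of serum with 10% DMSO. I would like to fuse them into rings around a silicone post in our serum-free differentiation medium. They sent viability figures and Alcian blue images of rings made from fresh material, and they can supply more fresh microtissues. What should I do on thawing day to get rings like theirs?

An Alcian blue section of a fused ring maps glycosaminoglycan across former microtissue cores and the surfaces where they met. If surface cells die at thawing, they apparently remain trapped there, leaving persistent pale seams and weaker staining overall. A viability figure mostly counts interior cells, so it can still look good.

Emptying a vial into your differentiation medium risks exactly this. Protein vanishes together with DMSO, and the resulting oncotic shock is thought to kill the exposed cells.

Separate those two changes. Have all your solutions warm, thaw an aliquot at 37 °C, and wash it in 10 mL of medium containing 90% serum and no DMSO. Let the microtissues sit in 50% serum for five minutes, followed by 10% serum for five. Finally, wash and resuspend them in differentiation medium, and culture the rings at 2% oxygen.

Little has been tested so far, so make some rings after direct dilution and some from matched fresh microtissues too. Look for dead outer cells by confocal imaging, then compare seams and blue-stained area after two weeks.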